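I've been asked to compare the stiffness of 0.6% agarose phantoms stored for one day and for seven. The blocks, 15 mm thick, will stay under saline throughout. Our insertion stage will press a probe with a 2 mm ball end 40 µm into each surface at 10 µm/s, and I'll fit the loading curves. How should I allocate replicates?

Drying is the obvious worry, but these blocks stay submerged. I'm more interested in the use of rising force on a blunt tool as a measure of stiffness. Once a tool breaks in, its load also reflects fracture and rubbing. In agarose, blunt tips can drive conical cracks, with slopes tens of times those of straight cuts, and shaft friction can add a rise too. Findings vary between labs, so anyone interpreting a slope after puncture should image the crack and check withdrawal force.

But all that needs a puncture. A 2 mm ball advancing 40 µm only dimples the surface, leaving no crack and no buried shaft. The ordinary spherical contact fit will do.

I'll start with five independent batches, splitting each between the two storage times. Each block gets three well-separated indentations, which I'll average, and I'll compare the ages as five pairs.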